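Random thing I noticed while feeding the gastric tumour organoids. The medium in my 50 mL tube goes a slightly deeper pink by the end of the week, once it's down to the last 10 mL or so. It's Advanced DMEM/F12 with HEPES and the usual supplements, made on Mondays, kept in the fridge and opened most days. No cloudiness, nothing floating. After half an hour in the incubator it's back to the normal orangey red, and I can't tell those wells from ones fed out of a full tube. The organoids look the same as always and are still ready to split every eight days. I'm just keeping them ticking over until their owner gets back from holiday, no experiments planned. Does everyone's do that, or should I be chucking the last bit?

Yes, everyone's does that, and you can use the last bit. The medium loses a little CO2 each time you open the tube, and more as the air space grows, so the pH creeps up and the phenol red turns pinker, even with HEPES. The incubator puts the CO2 back, which is why the colour recovers.

With clear medium and organoids splitting on schedule, there's nothing to fix. If the colour bothers you, move the last 10 to 15 mL into a 15 mL tube. Otherwise, carry on making it on Mondays and feeding as you are.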